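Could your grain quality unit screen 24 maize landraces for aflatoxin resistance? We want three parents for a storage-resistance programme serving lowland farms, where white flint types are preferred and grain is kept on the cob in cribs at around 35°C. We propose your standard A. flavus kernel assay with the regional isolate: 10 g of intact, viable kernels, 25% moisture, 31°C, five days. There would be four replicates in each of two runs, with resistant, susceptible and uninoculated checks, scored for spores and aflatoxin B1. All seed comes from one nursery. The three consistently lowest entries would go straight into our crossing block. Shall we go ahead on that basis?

Seed from one nursery limits differences in growing history, the regional isolate is relevant, and two replicated runs with checks should expose a failed assay or prior contamination. Measuring toxin as well as spores avoids assuming that less mould means less aflatoxin. I would expect a reasonable ranking under the assay conditions.

But would the same entries win in a crib? Viable kernels at 25% moisture and 31°C are metabolically active and can mount induced defences. Grain drying on the cob at 35°C depends increasingly on passive barriers, drying rate and freedom from damage. The extra heat also matters, because toxin production generally declines towards the upper thirties while the fungus still grows well, and kernel defences need not respond to heat equally across landraces. Rankings could therefore change, and repeating the same assay would not reveal it.

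What else might the lowest three have in common? If the panel includes yellow, red or blue maize, they could owe some resistance to carotenoids or flavonoid pigments, which can affect fungal growth or toxin production. Selecting their descendants for white grain would then discard part of the protection. That is only a risk, since the colours are unstated and resistance can also come from wax, pericarp structure or proteins. Still, choosing on toxin rank alone leaves it open.

Is further testing worth the delay? A poor parent could cost several breeding seasons, whereas a small storage comparison costs weeks to a few months. The standard assay remains an economical way to narrow the field.

Let us run all 24 as proposed, but use the result to shortlist about six rather than sending three straight to crossing. Include the best white entries, so that the programme does not depend wholly on pigmented donors. Then challenge the shortlist as whole ears at 35°C and realistic crib moisture, alongside the checks. If the original leaders stay low, cross them, favouring white types where performance is similar. If the order changes, choose the parents by their results on the cob.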